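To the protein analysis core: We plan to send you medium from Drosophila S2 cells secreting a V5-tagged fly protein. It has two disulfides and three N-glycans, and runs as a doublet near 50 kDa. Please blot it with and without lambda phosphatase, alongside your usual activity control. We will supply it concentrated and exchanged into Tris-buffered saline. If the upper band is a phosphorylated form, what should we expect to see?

Thank you for the details. You are asking us to detect the loss of a small group by the movement of a protein that will still be carrying several big ones. That readout needs the small group to be reachable and its removal to alter migration noticeably, and other attachments may interfere with either requirement.

With your three glycans in place, the upper band might drop onto the lower, which would support your idea. But you might also get two identical lanes even though you are right, and be led off toward proteolysis or O-glycosylation. Our activity control cannot distinguish that outcome from a true negative. We could report only that the glycosylated protein's mobility was unchanged.

It is possible for a doublet to resist phosphatase, keep its spacing after PNGase F, and still merge when the two are combined. This rests on a single overexpressed Golgi protein, with no established explanation, so for a secreted fly protein it is a suspicion to check.

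Please send enough for four matched reactions: no enzyme, each enzyme singly, and both. Add protease inhibitors, but leave out phosphatase inhibitors. We will denature all four, add nonionic detergent, and deglycosylate before dephosphorylating. Since some insect glycans resist PNGase F, we will also check that deglycosylation is complete. If phosphate is being overlooked, you should see two bands with PNGase F alone and one, of about their summed intensity, with both enzymes.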